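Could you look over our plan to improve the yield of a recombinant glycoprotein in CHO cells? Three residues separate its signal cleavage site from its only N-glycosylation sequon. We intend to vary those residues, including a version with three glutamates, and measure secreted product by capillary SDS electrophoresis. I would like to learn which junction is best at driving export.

A quick ranking could mistake an effect of glycan loss for a direct effect of the junction. When Cab45 is translated in vitro, three glutamates there allow cleavage but leave the intact sequon unused. Findings vary among laboratories, and acidic junctions sometimes keep the glycan, so your CHO products need testing.

Run parent and variants with and without PNGase F, confirming that the parent shifts. Rank variants that shift equally directly against it. For the rest, make the sequon Asn-to-Gln in both parent and variant, and compare those yields.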